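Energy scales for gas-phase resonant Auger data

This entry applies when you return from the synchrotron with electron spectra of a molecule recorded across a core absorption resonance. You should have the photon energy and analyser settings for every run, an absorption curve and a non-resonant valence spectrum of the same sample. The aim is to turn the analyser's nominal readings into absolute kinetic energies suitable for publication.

Use the valence band whose shape best survives resonant excitation. Sharpness in the direct spectrum does not establish this.

1. Calibrate the non-resonant spectrum on its adiabatic origin. No core-excited state is involved, so the usual assignment holds.

2. Compare every isolated participator (one-hole) band with its direct version at every photon energy. Match the resolution and leave height and offset free, so that only shape is judged. Nuclear motion during the core-hole lifetime alters vibrational intensities, and excitation of equivalent atoms can bring in new modes by breaking symmetry.

3. Select the least altered band that retains a recognisable peak. This decision matters most. An origin can become unidentifiable even at high resolution, and mistaking an excited level for it inflates kinetic energies by roughly one to a few tenths of an eV. Edge alignment and fits with direct spacings rely on the very features that have changed. An origin that stays clearly identifiable is acceptable.

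4. Confirm that the band is measurable throughout. Participator signal is weak when the orbital has little density on the excited atom. If no band qualifies, use a calibrant gas or off-resonance spectra at identical analyser settings.

5. Set BE_ref to the binding energy of the same peak in the direct spectrum. Giving a maximum the adiabatic value introduces a bias unless they coincide.

6. Measure the peak position KE_ref in each run and add Δ = (hν − BE_ref) − KE_ref to the full axis. This places the peak where energy conservation requires.

7. Plot Δ against photon energy at fixed settings, since variation resembling the absorption curve suggests an unstable reference. Check also that distorted bands have no signal below their adiabatic binding energies, apart from broadening and hot bands.

8. Report an uncertainty covering BE_ref and remaining shape changes, because both enter every corrected energy.

9. Repeat the selection for each molecule and edge. The supporting evidence is qualitative and narrow, so no particular band can be assumed best.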